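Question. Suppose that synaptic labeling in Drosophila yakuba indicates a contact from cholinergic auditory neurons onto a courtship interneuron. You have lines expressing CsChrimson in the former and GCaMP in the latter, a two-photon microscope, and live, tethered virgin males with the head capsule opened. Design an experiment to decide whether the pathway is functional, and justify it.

Model answer. The readout is the net activity of a cell embedded in an intact network. Such a cell combines excitation with inhibition, so an effective input can leave no visible trace. Here, inhibitory neurons could keep the interneuron's calcium flat across several stimulation patterns, and a real auditory pathway would be dismissed.

This happens in live D. melanogaster, where an anatomically supported connection can appear only after inhibition is blocked. In D. yakuba it is a possibility to test, and the borrowed doses are starting points.

First image the dendrites at the contact in carbogenated saline, giving four 5 s trains of red pulses at 40 Hz, 20 s apart. If they are silent, apply 150 µM picrotoxin with 50 µM CGP54626 for 15 minutes and repeat in the drugs. Also try the mixture with 300 µM picrotoxin. Treat males lacking retinal identically, because even unconnected cells become spontaneously active.

A stimulus-locked response absent from those controls would support a functional pathway, though not necessarily a direct one. Report both bath conditions, and describe continued silence as inconclusive.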